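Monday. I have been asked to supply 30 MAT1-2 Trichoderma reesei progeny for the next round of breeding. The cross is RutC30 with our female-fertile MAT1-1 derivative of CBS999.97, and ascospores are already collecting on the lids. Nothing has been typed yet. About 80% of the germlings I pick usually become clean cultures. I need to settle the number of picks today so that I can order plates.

Sixty cultures would do on average if half were MAT1-2. But RutC30 is heavily mutagenized and rearranged, and I only get to type spores that survive. With these parents I should expect only about a quarter to be MAT1-2, so 60 would give me around 15. Picking at random cannot bring back dead spores.

I will take p = 0.25, which means typing 30/p = 120 on average. For about 95% assurance, I need the smallest n with np − 1.645√(np(1−p)) ≥ 29.5, which is 154. A cautious p of 0.20 raises that to 194, and dividing by 0.8 gives 243 picks. I will order for that.

I will spread about 30 ascospores per water-agar plate, incubate at 30°C for at least 48 hours, and take every germling on each plate used so that slow growers are included.

The evidence for the skew is narrow, and spore death is only its likely cause. I will therefore type against fertile testers of both mating types and compare my own fraction and its binomial interval with 0.25.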